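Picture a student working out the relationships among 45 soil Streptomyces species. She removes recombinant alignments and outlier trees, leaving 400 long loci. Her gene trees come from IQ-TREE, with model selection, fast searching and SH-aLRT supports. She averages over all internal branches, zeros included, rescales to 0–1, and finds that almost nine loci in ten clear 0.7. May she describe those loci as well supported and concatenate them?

She may. You would question such a high pass rate if the scores came from FastTree, because its supports run much higher than IQ-TREE's and can make 0.7 almost no barrier. In that case, you would rescore a sample with IQ-TREE. But look at what she ran. Her scores already are SH-aLRT values, for which 0.7 is a sensible starting point, so most of her loci simply meet the standard. She concatenates them, infers the tree as usual, and reports her program, models, cutoff and fraction retained.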